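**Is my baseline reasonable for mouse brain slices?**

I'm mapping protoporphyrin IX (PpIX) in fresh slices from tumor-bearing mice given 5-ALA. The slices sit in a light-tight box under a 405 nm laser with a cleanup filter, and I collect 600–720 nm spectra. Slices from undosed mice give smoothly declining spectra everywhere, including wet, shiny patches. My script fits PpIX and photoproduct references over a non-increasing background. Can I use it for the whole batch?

Yes, you can. That constraint causes trouble when the blue light is made by filtering a white lamp, as in many operating microscopes. Leaked lamp light then reflects off the specimen and can make the background climb toward 720 nm, so the fit needs a slope that can go either way.

Your only source is a filtered laser in a closed box, so there is no white lamp light to leak. Your background should be mainly autofluorescence, which falls across this window. The undosed slices confirm it, even at the shiny patches where reflected light would show most.

Run the script as written, keeping the PpIX and photoproduct amplitudes nonnegative and the background non-increasing. Look over the residuals as you would for any fit. Report each PpIX amplitude with its uncertainty, and call it detected where its confidence interval clears zero, since bloody regions will be less sensitive than clean ones.

If you later want concentrations, you will need to correct for absorption and scattering and calibrate with phantoms. Your baseline needs no change for that.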